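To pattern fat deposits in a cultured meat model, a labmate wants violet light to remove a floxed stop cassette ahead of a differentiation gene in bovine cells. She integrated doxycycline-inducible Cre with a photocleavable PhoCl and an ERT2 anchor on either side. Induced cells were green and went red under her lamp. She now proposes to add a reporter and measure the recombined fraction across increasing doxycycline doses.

Caging both ends and then raising expression is the natural route, but this arrangement can photoconvert in stable cells while giving no recombination. Each enzyme must lose two tethers. If a third of the sites separated independently, only about a ninth of the Cre would be freed. That explanation is unproven, and a shortened Cre N-terminus could also matter.

I recommend recloning as Cre-PhoCl-ERT2-linker-ERT2, using complete Cre with nothing before it and a roughly seven-residue glycine-serine linker. Both anchors then leave together. She should keep the second ERT2, because one alone lets through heavy dark activity.

Even so, high doses will encourage fat outside her pattern. She should titrate from 2-10 nM doxycycline for 24 hours, wash, and promptly give three 30-second flashes, four hours apart, at 405 nm and 0.5 mW/mm². Five to six days later, she should score the reporter with neither treatment, each alone and both. The best dose maximises (both − neither)/(doxycycline alone − neither) at a usable yield. These settings come from other cells, so hers will need retuning.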